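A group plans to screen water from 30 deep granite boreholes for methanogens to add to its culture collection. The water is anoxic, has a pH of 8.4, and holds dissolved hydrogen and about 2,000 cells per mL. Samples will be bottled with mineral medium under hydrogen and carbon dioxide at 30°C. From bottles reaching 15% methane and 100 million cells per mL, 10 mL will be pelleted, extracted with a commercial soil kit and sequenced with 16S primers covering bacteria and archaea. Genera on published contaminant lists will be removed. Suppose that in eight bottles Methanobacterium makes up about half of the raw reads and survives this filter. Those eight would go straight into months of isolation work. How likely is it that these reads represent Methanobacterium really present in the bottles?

The main reason for doubt is that the borehole water holds so few cells, and sparse samples are easily overwhelmed by DNA from extraction reagents. However, the material being sequenced is the enrichment. Pelleting 10 mL at 100 million cells per mL gives a billion cells, so even with poor lysis, trace kit DNA could hardly supply half the reads. Surviving the contaminant filter proves little by itself, but the filter cannot have inflated a share measured in raw reads.

Could the DNA come from dead cells in the original water? The rise from at most 2,000 to 100 million cells per mL means that nearly all the biomass grew in the bottle. The 15% methane independently shows that methanogens were active, since mineral medium at 30°C will not generate that much abiotically.

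Another methanogen might have made the methane while the reads received the wrong name. Yet 16S sequences generally resolve Methanobacterium well at genus level, and its thermophilic relative Methanothermobacter would not be expected to flourish at this temperature. Primer bias, unequal lysis and gene copy number could distort the proportions or hide a second methanogen, so half the reads need not mean half the cells. They would not create an absent genus. Likewise, leakage between barcodes or wells normally contributes a small minority of reads to samples this rich in DNA.

Transfer of live cells during bottling could give the same result, but that would concern which borehole a strain came from. The organism would still be in the bottle, and nothing stated suggests such a transfer. Anoxic, mildly alkaline groundwater containing hydrogen is a natural habitat for Methanobacterium, and the medium and gas select for exactly its metabolism.

It is therefore very likely, at around 99% as a matter of judgement, that Methanobacterium is really present and has grown in these bottles. The eight should go into isolation as planned.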